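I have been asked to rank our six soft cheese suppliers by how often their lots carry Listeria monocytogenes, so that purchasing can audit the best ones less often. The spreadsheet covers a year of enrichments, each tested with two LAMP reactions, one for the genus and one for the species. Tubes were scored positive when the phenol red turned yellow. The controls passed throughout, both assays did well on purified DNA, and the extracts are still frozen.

I could divide yellow tubes by lots tested, but that assumes every pink tube is a true negative. The dye responds to acid, and a weak reaction can make DNA without making enough acid to change it. Cheese extract could do this to the species assay alone, so neither the genus result nor the purified standards reassure me. A contaminated supplier could come out on top.

The ranking will have to wait for three things.

First, I will retest the genus-positive, species-negative extracts by qPCR, since these are the likeliest to change it.

Second, I will spike replicate portions of Listeria-free cheese at tenfold steps from 1 to 10,000 CFU, then enrich and extract normally. For each assay, I will compare colour, a gel of those tubes, and qPCR. A ladder from a pink tube means the readout failed. If the genus assay also trails qPCR, the double negatives need retesting too.

Third, I will calculate each supplier's rate from the confirmed calls, with a confidence interval. Doubtful lots that I cannot retest will be listed separately as unconfirmed.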